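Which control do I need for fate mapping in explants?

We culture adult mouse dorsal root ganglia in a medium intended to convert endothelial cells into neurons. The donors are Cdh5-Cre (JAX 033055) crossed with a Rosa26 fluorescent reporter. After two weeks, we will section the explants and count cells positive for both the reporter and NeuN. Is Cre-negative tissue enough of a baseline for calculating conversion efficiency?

People usually score double-positive cells as converted, but here the original neurons are probably already fluorescent. This strain recombines in virtually all dorsal root and nodose neurons, though not sympathetic stellate neurons, likely because its promoter turns on briefly before birth. Cre-negative tissue cannot reveal that.

Count reporter-positive NeuN cells in freshly dissected ganglia from several Cre-positive donors, since the evidence covers just one Rosa26 allele. If they are labeled, switch to Tie2-Cre, which spares dorsal root neurons, and repeat that baseline count. Remember that Tie2-Cre also traces blood-derived cells.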